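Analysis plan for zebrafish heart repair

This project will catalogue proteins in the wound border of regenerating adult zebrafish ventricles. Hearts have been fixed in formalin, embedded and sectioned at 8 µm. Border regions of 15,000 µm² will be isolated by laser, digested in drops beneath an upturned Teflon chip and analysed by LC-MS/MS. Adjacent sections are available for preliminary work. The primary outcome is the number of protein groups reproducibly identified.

Detergent will be left out of the default extraction, which will use 13 µL of aqueous 25 mM triethylammonium bicarbonate. Borrowing dodecyl maltoside (DDM) from plate protocols is expected to reduce coverage at any dose, probably because this format offers little surface loss to offset its drawbacks.

Agreement between laboratories is incomplete, and fish heart may behave differently from human tumour. A pilot will therefore allocate six matched regions each to 0%, 0.02% and 0.2% DDM. Each arm will receive its own database search so that transferred identifications cannot conceal differences. We will adopt DDM only if it improves coverage without worsening coefficients of variation or missed cleavages.

Chips will be inverted over prechilled plates, heated for 40 minutes on an open 90 °C block and cooled for five minutes. Hanging digests will run for one hour at 37 °C with 2.5 µL of trypsin/Lys-C (10 ng/µL). After receiving 1 µL of 10% formic acid, samples will be spun into conditioned C18 tips (800 × g, one minute). Searches will omit fixed cysteine alkylation, and reagent and empty-membrane blanks will define background.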